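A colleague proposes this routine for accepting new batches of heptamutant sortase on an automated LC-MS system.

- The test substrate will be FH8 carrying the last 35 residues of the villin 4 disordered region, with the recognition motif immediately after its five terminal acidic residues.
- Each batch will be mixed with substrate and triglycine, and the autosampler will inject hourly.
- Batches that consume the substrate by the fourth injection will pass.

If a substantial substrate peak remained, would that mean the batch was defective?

A hasty rejection could send good enzyme down the drain. This substrate ligates slowly with working sortase, and it is expected to be unfinished at four hours. Its disordered tail makes it look like an easy target, but the junction is a poor one, probably because of the acidity next to the motif. Automated sampling will record the same slow reaction as manual sampling.

I would revise the plan as follows.

1. Check the residues immediately before the motif in the plasmid record. Confirm that the acidic run really does meet the motif with nothing between them.

2. Insert a ten-residue spacer there, made of two units of four glycines followed by a serine. This gives complete conversion within 30 minutes. A lone glycine gives over 90% within four hours, but preserving native sequence has little value in an enzyme acceptance test.

3. Use the conditions to which those times belong. Combine 50 µM substrate, 10 µM SrtA7M and 10 mM triglycine in 20 mM PIPES pH 6.8 with 50 mM NaCl. Keep the reaction at room temperature, since the timings cannot be assumed for a chilled autosampler tray.

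4. Run the spacer construct beside the direct fusion, with the same enzyme batch and triglycine stock. Inject each at 30 minutes and four hours.

5. Deconvolute the intact spectra and estimate conversion as product signal divided by the sum of product and substrate signals.

6. Interpret the pair together. If the spacer construct reacts faster, the junction is implicated in the original shortfall. If even this long spacer brings no gain, turn to the enzyme, partner or conditions. Fresh triglycine, fresh buffer and a trusted enzyme aliquot will help separate those possibilities.

Adopt the long-spacer fusion as the routine substrate, and judge batches by its conversion at 30 minutes.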